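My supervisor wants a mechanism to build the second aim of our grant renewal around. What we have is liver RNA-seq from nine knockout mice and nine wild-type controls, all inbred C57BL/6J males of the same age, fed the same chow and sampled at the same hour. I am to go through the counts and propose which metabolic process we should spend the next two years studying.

The aim will rest on an enrichment call, and mice this uniform may have low dispersion. Signal-to-noise scores then climb with count, letting a few abundant genes produce false pathways under label permutation, however many animals we use. I will check edgeR dispersions and boxplot the scores in 1,000-gene bins ordered by count. If widening continues beyond a few tens of reads, I will use preranked gene-set enrichment analysis on all expressed genes, with signed scores, unweighted scoring and gene-set permutation. Because gene correlation inflates that test, camera must agree before I draft anything.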